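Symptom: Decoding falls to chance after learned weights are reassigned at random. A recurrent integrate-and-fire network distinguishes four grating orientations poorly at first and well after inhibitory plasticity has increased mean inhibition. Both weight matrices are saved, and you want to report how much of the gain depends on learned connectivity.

Likely cause: Reassignment can leave strongly excited neurons under-inhibited. Such damage does not establish that the gain required learned connectivity.

Remedy: Redraw weights from the starting distribution and scale inhibition to reach the trained inhibition-to-excitation ratio. Measure each side as mean peak conductance × decay time × driving force at rest. Freeze the weights, keep the stimuli, verify similar firing statistics, and retrain every decoder.

Report (trained − control)/(trained − initial) from held-out accuracy across seeds. It can be close to zero, meaning that balance suffices here. Finer orientation differences need their own test.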